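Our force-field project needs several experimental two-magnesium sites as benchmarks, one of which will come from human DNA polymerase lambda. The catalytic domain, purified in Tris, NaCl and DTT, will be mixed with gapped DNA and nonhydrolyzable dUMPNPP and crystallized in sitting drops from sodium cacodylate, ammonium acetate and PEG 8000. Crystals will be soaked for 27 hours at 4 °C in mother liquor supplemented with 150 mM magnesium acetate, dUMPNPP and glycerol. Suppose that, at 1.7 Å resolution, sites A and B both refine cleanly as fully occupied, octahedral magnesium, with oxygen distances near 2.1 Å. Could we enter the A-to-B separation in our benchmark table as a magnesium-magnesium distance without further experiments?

An electron density map shows where electrons are, so naming a metal takes some further reasoning. Magnesium and sodium ions each have ten electrons, and your crystals meet sodium in both the protein buffer and the cacodylate. Sodium can occupy site A in this polymerase family. Clean refinement at full occupancy would therefore not, by itself, establish magnesium.

Geometry is what separates them. Magnesium strongly prefers six oxygens in an octahedron at about 2.1 Å, whereas sodium usually sits about 2.4 Å from its neighbours, often less regularly. At 1.7 Å resolution, that difference is well beyond the coordinate error for an ordered site. Refinement restraints can pull distances towards an expected value, but forcing a whole sodium shell inward would tend to leave strain and difference density, contrary to the clean result you describe.

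Next, consider whether enough magnesium was really available, since site A binds more weakly than site B. Acetate complexes magnesium only weakly, and cacodylate, PEG and glycerol will not sequester it. The nucleotide binds roughly its own concentration, leaving ample free metal from 150 mM. A 27-hour soak is long for small ions to diffuse through a crystal, even in the cold. Ammonium would sit much farther from the oxygens, and a heavier contaminant such as manganese would show excess density.

Finally, a fully assembled active site might react during the soak, leaving you with a different chemical state. The bridging nitrogen in dUMPNPP prevents this. It can slightly affect local geometry, but the distance you measure still belongs to a real two-magnesium complex of that analogue.

Yes, enter the A-to-B separation as a magnesium-magnesium distance for the dUMPNPP complex. The coordination geometry and soak chemistry together justify high confidence, and no further experiment is needed.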